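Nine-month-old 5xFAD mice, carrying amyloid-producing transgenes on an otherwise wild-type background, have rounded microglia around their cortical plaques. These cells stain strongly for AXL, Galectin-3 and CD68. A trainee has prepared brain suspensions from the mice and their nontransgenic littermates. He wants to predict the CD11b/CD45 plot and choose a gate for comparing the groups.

1. These mice carry only amyloid transgenes. Why does that matter?

Their microglia developed with Arp2/3 intact. Developmental loss of that complex can leave reactive microglia CD45-low with a markedly CD11b-low subset, but that cause is absent here.

2. What should he predict?

Microglia should remain CD11b-positive, with some probably showing higher CD45, as is common in amyloid disease.

3. How should he gate?

He should conventionally select live, single CD11b-positive cells with low to intermediate CD45, exclude CD3, CD19, Ly6C and Ly6G, and compare each mouse's intensities with littermate values.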